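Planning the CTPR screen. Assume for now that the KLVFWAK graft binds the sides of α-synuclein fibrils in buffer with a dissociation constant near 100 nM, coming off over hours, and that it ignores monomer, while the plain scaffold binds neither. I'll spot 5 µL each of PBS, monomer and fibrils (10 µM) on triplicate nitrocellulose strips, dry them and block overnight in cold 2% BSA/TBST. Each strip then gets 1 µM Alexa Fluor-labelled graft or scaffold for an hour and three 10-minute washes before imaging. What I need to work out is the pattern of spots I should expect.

The fibrils will be dried onto nitrocellulose, so their surfaces may not be presented exactly as they are in suspension. Adsorption will hide some faces, and drying may bunch fibrils together. For this to change the pattern, it would have to destroy nearly all the graft's sites or create new ones for a protein that otherwise would not bind.

Neither is likely here. The cross-β core is robust, and the lateral sites repeat along each fibril, so plenty should remain exposed after rehydration. The graft is already assumed to bind fibrils in buffer, so a signal on that spot would reflect an interaction that also exists in suspension. Blocking with BSA and washing in Tween should suppress general stickiness, which the scaffold strips would reveal in any case. Immobilisation may alter the brightness, but it should leave the pattern intact.

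The amounts and timing are also favourable. Each protein spot receives 50 pmol in monomer equivalents, or about 0.7 µg, which is ample for fluorescence detection. At 1 µM, the graft is ten times above its dissociation constant, giving roughly 90% occupancy of accessible sites at equilibrium, and an hour should bring it most of the way there. The washes total 30 minutes, which is short compared with dissociation over hours. A two-hour half-life, for example, would leave roughly 85% of the bound probe in place.

On each graft strip, I should see one clear fluorescent spot at the fibril position, with monomer and PBS at or near background. On the scaffold strips, all three positions should be at or near background. The triplicates should agree, apart from small differences in spot size and intensity.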